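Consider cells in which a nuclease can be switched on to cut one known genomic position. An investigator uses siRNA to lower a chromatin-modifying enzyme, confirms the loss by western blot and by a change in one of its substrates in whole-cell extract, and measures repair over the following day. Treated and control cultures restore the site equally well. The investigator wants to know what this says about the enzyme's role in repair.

Begin with what produces each signal. A western reflects the total pool, and a global substrate reflects activity across the cell. Any direct contribution to repair depends on molecules at the break.

In a simple binding illustration, the fraction of time that the site is occupied is C / (K + C), where C is free enzyme concentration and K is the dissociation constant. If knockdown leaves a fraction f of the free enzyme, occupancy relative to control is:

R = f(K + C) / (K + fC).

When C is far below K, R approaches f, and the western is a fair guide. When fC remains well above K, R approaches one despite severe depletion. A lower concentration also slows binding, so the site may fill late. Since K is unknown, the blot cannot supply R. We must measure it over time, which leads to the procedure.

1. To catch delays, collect chromatin before induction, at its end and throughout repair, taking western and repair samples from the same material. Set times using identically transfected non-targeting controls.

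2. To measure presence and function, immunoprecipitate the enzyme and its local substrate mark, with IgG and total histone controls and the same antibodies throughout.

3. To count broken molecules, amplify beside the cut. Include a distant locus, compare with uncut cells, and confirm similar cutting.

4. Estimate R at each time as knockdown percent input divided by control percent input, after subtracting IgG from each. The denominator must clearly exceed background. Divide the mark by total histone to allow for nucleosome loss.

5. Require agreement. For a deacetylase, effective depletion means near-background occupancy and elevated acetylation throughout repair.

Normal repair supports dispensability only under that local suppression. Otherwise, repair is unchanged at the depletion achieved, and the question needs a knockout, degron or inhibitor, checked the same way. The binding model is illustrative and the experimental evidence is limited, so neither provides a universal depletion threshold.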